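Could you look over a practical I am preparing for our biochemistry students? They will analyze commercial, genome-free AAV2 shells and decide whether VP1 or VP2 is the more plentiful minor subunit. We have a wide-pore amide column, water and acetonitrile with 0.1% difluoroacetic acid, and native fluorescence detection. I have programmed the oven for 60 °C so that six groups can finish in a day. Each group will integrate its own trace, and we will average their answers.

Plan on running near 25 °C, even if the queue continues overnight. Cooling strengthens retention in amide-HILIC and pulls VP1 and VP2 apart. At 60 °C, enough VP1 fluorescence can land under VP2 to roughly halve the ratio, so the whole class could find three peaks and agree on a reversed ranking. Averaging would preserve that mistake.

Use a shallow gradient, and have students rank the pair only if it separates almost to baseline. Otherwise, they should report the sum. This setting has had limited testing, so beforehand, check resolution, recovery and carryover at 25, 45 and 60 °C.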